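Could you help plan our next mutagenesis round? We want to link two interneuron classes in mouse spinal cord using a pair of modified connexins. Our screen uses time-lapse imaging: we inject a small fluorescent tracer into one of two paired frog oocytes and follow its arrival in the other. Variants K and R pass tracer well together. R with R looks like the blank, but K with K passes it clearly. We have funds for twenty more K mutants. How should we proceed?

Hold the order until you have tested the present K in mammalian cells. Whether you read tracer or current, your screen reports what K does in a frog oocyte. An engineered connexin can self-couple there without doing so detectably in mammalian cells. This is known from just one variant and is unexplained, so K could go either way. Here is how to find out.

1. Make green and far-red fusions, transfect them into separate HEK293FT cultures, and mix the cultures. Test K and R against themselves, each other, Cx36 and Cx43, with about six replicates apiece.
2. Measure label exchange from internalized junctions on a flow cytometer. After removing doublets, the score is 100 × dual-labelled cells / transfected cells. Compatible pairs usually give about 12–25% and incompatible ones 1–3%. Run your own incompatible pairs as the baseline.
3. Use your microscope to confirm that both proteins reach the membrane. Otherwise a low score could simply mean poor trafficking.
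4. Arrange dual patch recordings in Cx43/Cx45 double knockouts, which removes masking native currents. Take about ten pairs per condition, hold at −45 mV, and step one cell from −160 to +70 mV. At the largest voltage difference, compare junctional currents with untransfected knockouts by rank-sum tests, correcting for multiple comparisons.
5. Make the spending decision here. If K–R conducts and both K–K and R–R sit at background, with uncertainty too small to hide a consequential leak, keep K despite the tracer result. If K still self-couples, order the mutants.
6. For a passing pair, compare physiology and behaviour in untreated, K–K, R–R and K–R mice, targeting both interneuron classes. Only K–R should differ from untreated animals.

If slight coupling within a class would spoil your interpretation, also patch neighbouring K-expressing neurons. Bear in mind that the docking tests cannot tell you whether either variant coassembles with native Cx36.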